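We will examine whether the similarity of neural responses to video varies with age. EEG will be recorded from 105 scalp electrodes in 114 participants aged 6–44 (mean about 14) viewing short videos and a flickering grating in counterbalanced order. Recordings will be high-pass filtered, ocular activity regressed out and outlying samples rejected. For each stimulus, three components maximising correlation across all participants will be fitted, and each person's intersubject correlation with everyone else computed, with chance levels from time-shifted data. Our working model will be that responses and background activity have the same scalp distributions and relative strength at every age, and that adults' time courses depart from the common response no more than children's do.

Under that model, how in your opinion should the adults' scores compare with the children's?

Correlated component analysis was developed largely on similarly aged adults, and it assumes that one set of spatial filters suits everyone. With a mean age near 14, the fit here will be dominated by children, so it could capture their responses better and create an apparent decline with age. That requires the scalp distributions of response or background activity to differ with age. The model makes both the same, so the filters best suited to children are also best suited to adults. Overfitting to the majority should be slight with three components shared across 114 people.

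Comparing each person with everyone else also makes the reference mostly young. Adults would lose out if they had a distinct time course, but the model says they depart from the common response no more than children do. With the same ratio of response to background, an adult should match that reference at least as well as a child does.

Overall voltage could still be lower in adults. This cancels in a Pearson correlation, although implementations that divide by pooled variances penalise unequal amplitudes. Scaling each recording to the same overall variance removes that dependence.

Under the model, adults should score about the same as children for both videos and grating, or higher if their time courses are actually more faithful to the common response. The young sample does not itself produce a decline, so a clear decline in scale-independent scores would be evidence against one of the model's assumptions.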